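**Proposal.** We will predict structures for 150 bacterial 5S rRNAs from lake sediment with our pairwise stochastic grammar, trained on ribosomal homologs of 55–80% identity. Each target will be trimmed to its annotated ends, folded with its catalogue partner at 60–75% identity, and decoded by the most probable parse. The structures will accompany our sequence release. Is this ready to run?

**Review.** A trained predictor is being applied to fresh material, which raises the question of whether it will project its training set's properties onto something different. That requires a mismatch in a feature it uses. For these grammars, identical partners create one: conservation is apparently taken as support for pairing even in loops. The extra pairs leave sensitivity at the single-sequence level and can cut positive predictive value by 7–10 points.

Your partners, though, lie within the training range and supply the substitutions the model expects. They also fall where pairwise folding improves both measures. Keep the catalogue partners at 60–75% identity and run all 150 as proposed.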